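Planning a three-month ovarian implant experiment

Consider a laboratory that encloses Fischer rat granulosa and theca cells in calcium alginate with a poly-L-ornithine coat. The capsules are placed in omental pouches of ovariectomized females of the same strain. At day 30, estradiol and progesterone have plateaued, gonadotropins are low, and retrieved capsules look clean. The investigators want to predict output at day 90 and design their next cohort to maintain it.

An early plateau cannot establish later output. Estradiol may begin to slip around day 40-60 and keep falling, although it remains above untreated levels. Meanwhile, progesterone can stay constant, FSH and LH suppressed, and capsules intact with viable cells and little fibrosis. For the existing implants, allow for a partial estradiol loss and measure whether it happens.

Organize the next cohort as follows.

1. Above all, schedule weekly estradiol assays through day 90, alongside the other hormones. Keep that frequency during days 60-90, when groups are most likely to separate.

2. Prepare otherwise identical capsules with calcium and with strontium chloride. Choose the strontium concentration by piloting integrity, viability and secretion. Strontium may prevent both visible calcification and the decline, though support is limited.

3. Include ovary-intact rats and ovariectomized rats given empty capsules of each gel. Matching matters because strontium itself can affect bone.

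4. Calculate the retained fraction, R = (T90 − C90)/(T30 − C30), where T and C are mean estradiol concentrations in treated and empty-capsule rats on those days. A value near one indicates stable output. Compare within-animal slopes after day 40 between gels as well.

5. Examine early and late explants for mineral, preferably with von Kossa staining.

An isolated estradiol fall should direct attention to the gel before luteinization, which would be expected to raise progesterone. Deposits and decline confined to the calcium group implicate the gel. If both groups decline or progesterone rises, investigate cell loss, oxygen supply and luteinization.

Laboratories obtain different results with calcium, for unknown reasons. Uncoated beads injected under the skin in hyaluronic acid can sustain estradiol for 12 weeks, so strontium is not always needed and each preparation must be checked. Calcification is also unproven as the mechanism, with gel stiffness an alternative. Retest for other sites, other cells, mismatched grafts or periods beyond 90 days.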